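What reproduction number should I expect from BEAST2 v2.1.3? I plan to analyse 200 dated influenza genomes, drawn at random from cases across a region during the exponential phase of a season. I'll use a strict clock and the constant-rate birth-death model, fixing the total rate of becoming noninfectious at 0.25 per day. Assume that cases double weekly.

Oversampled clusters would be most people's worry, but your random draw takes care of that.

A subtler question is whether the fit must pull apart two quantities that the data mostly show multiplied together, allowing opposite errors to offset. The birth-death SIR model does this with population size N and per-pair transmission rate β. In your version, on default priors, it can give N roughly five times too large and β ten times too small. That is unexplained and inconsistently seen across labs, so SIR users should check by simulation.

Your constant-rate model, however, has no N or per-pair β. It estimates one transmission rate per infected person, and fixing the rate of becoming noninfectious lets the data separate that from the sampling rate. Weekly doubling means growth of ln(2)/7, about 0.10 per day, so expect a reproduction number near 1 + 0.10/0.25 = 1.4. Run it as planned.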